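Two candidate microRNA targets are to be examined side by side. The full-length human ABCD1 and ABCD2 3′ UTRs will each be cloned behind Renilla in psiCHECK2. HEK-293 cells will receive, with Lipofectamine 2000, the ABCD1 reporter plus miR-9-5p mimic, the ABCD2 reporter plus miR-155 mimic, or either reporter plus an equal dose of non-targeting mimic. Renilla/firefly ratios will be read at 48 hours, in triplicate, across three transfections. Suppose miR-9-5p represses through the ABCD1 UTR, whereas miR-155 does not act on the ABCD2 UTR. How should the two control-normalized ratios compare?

In psiCHECK2, the inserted UTR is part of the Renilla transcript, while firefly is expressed separately from the same plasmid. Repression through the UTR therefore lowers Renilla relative to firefly.

Could a mimic lower the ratio regardless of the insert? Changes in cell number, transfection efficiency or overall translation affect both enzymes and largely cancel. The equal dose of non-targeting mimic accounts for the lipid and RNA load. What remains is a sequence-specific effect on one luciferase cassette, such as a chance seed match. Sites within coding regions usually act weakly, and nothing here points to one, so this is unlikely to change the pattern.

Divide each Renilla/firefly ratio by that of the same reporter with non-targeting mimic, which removes baseline differences between the two UTRs. Average the triplicates and treat the three transfections as the independent replicates.

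The ABCD1 reporter with miR-9-5p should fall below 1, perhaps to roughly 0.5 to 0.8 depending on site strength, while the ABCD2 reporter with miR-155 should stay near 1.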